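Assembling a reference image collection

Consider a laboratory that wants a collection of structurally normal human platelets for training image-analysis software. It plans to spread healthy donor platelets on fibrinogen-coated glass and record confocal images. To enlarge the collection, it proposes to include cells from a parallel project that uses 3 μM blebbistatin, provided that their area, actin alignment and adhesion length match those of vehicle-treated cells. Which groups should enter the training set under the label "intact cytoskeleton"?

The software inherits any error in its labels, and the proposed entry test admits altered cells. In healthy human platelets on fibrinogen, 3 μM blebbistatin reduces actin intensity per bundle width and dims myosin IIA clusters. Vinculin nanoclusters grow larger and hold fewer localizations each. Confocal morphology remains normal until the dose exceeds about 16 μM, and adhesion length barely changes. The likely reason is that the remaining myosin activity suffices for shape even though pulling and crosslinking are weakened.

Labels should therefore rest on super-resolution measurements of packing, made before any groups are pooled.

First, spread washed platelets from the same donors with vehicle or 3 μM blebbistatin on fibrinogen-coated coverslips. Allow 60 minutes at 37 °C in Tyrode's HEPES containing 1.8 mM CaCl2. Wash, fix for 15 minutes in 3% paraformaldehyde and permeabilize. Stain every condition in one session so that labelling differences do not pass for structural ones.

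Second, acquire τSTED images with 20 nm pixels, using Star635P-phalloidin for actin and Alexa Fluor 594 for myosin IIA. For profiles drawn at right angles to bundles, calculate cumulative actin intensity divided by bundle width. Threshold the myosin clusters and record their median intensity.

Third, label vinculin with Alexa Fluor 647, postfix for 10 minutes in 2% paraformaldehyde and acquire STORM data in photoswitching buffer. Apply DBSCAN inside adhesions, beginning with a radius of 17 nm and a minimum of 15 points. Record cluster area and localization density.

Finally, compare each readout between treatment groups. Assign labels by group, since the readouts have not been tested as a way of classifying single samples.

Build the intact class from the vehicle group. File the blebbistatin images separately as "normal shape, mild myosin inhibition", together with their packing measurements.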